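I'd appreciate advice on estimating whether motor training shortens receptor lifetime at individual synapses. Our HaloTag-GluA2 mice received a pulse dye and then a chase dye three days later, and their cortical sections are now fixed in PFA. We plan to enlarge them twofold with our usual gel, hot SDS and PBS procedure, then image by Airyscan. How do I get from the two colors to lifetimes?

Protect the signal first, because SDS can release labeled protein, and unequal loss of old and new receptors would distort lifetimes. Skip softening. Anchor lightly (0.033 mg/ml acryloyl-X, 1 hour), polymerize a gel of 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide, then give three 1-hour pure-water washes. Intact sections only roughly double, so PBS is unnecessary. Success varies across labs, so verify expansion, integrity and summed fluorescence on one section.

Then convert background-subtracted intensities to concentrations. Assuming steady state, complete labeling and exponential turnover, lifetime = 3 days / ln[(pulse + chase)/pulse].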